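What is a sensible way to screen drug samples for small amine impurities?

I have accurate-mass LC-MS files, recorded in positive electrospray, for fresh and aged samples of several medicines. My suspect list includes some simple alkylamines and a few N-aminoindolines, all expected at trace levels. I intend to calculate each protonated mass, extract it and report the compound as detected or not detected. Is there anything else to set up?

Sort your list by ease of oxidation. Amines with no easy oxidation route can stay as [M+H]⁺. For the aminoindolines, add a second entry at [M+H]⁺ minus 2.01565, because they may be detected largely as [M+H−2H]⁺. Your current plan could report them as absent when they are there.

For indapamide impurity C, search primarily at m/z 147.0917 and expect only faint support from 149.1073. That preference rests on one compound and one instrument, so give both candidates equal weight for untested relatives. View each in its own window of about ±0.003 Da. Then inspect fresh standards at low collision energy, and choose by repeatable signal-to-noise ratio in spiked samples, checking that ratios and responses remain consistent.

A hit at the lower mass still needs a retention match to a standard. The corresponding aminoindole, which aged samples may contain, gives exactly that formula on protonation. Two traces with the same timing and shape point to oxidation after separation, whereas a peak at another time points to a separate substance.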